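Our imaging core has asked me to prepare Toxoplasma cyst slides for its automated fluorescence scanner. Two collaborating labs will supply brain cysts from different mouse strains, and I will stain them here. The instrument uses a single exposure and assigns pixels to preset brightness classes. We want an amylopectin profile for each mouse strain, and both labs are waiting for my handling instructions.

The periodic acid–Schiff brightness of a cyst reflects its preservation as well as its amylopectin content. A scanner cannot separate the two. Cysts fixed and held in methanol at −20 °C fluoresce less, so their pixels drop into lower classes. If one lab did that, its internal trends would look sensible while its mice appeared to carry leaner cysts.

I will send both labs the same instructions. They should fix the mounted cysts in 4% paraformaldehyde in phosphate-buffered saline (PBS), stop at 30 minutes, and keep them submerged in PBS at 4 °C, including in transit. I should explain that these granules are water-insoluble, or someone may switch to alcohol to protect them.

Nor will I accept methanol storage after paraformaldehyde, because it is unknown which methanol step causes the dimming. Any such slides will be analyzed separately.

I will stain the deliveries together, set the exposure below saturation and lock the class boundaries. Since no maximum holding time is established, I will check sibling slides after our shortest and longest delays.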